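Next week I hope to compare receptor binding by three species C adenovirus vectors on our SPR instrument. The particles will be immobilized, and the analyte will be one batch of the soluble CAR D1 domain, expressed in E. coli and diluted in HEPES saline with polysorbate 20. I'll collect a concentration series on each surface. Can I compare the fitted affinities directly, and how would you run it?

Most people would use the one batch throughout and compare global fits, and that is right here. The concern about a shared stock disturbing certain adenovirus surfaces arises with factor X purified from plasma. You are injecting a bacterially expressed receptor in defined buffer, with no factor X present, so GGACK pretreatment has no role. Include a reference cell, buffer blanks and a duplicate concentration. Confirm that the baseline recovers between cycles, double-reference, and fit a 1:1 model. Wherever that model describes the curves, go ahead and compare the affinities.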